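A microbiologist naturally assumes that a protein is bonded to the bacterial wall if it resists washing and emerges when the wall is digested. Yet digestion also frees proteins that were merely trapped or tightly stuck there.

Likewise, bacteriophages recovered from washed mammalian cells seem to have been inside them, although some may have survived the wash on the outer surface. In both cases, being found together is taken as proof of a more intimate relationship.

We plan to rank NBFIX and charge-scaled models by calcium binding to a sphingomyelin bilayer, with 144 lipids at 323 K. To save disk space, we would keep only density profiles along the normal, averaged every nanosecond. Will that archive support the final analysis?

A profile also shows only what is found together, and so overstates attachment. Hydrated ions among the headgroups would be scored like trapped protein or surface phage. On phosphatidylcholine, this lets the two models look alike although NBFIX makes far fewer direct contacts. Sphingomyelin has the same headgroup, so a false tie is a reasonable suspicion.

The check needs coordinates, so save those of the ions, lipids and water. Locate the first minimum of each calcium–oxygen radial distribution function, expecting about 0.325 nm. Count ions that close to any phosphate or carbonyl oxygen, adding sphingomyelin's hydroxyl. Plot ions per lipid against bulk concentration. If those curves separate while the profiles agree, the profiles are hiding a binding difference. In either event, rank the models by contacts.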